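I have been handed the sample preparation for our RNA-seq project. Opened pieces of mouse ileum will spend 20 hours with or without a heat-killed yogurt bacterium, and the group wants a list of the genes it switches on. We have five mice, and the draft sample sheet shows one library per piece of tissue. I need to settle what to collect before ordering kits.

I should make two libraries per well, one from the tissue and one from villi shed into the medium. Those villi could carry all the detectable induction, and deeper sequencing cannot recover discarded cells. I'll spin medium plus rinses cold, trying 500 × g for five minutes, and lyse the pellet at once. Merging fractions would dilute the signal. Within each mouse, I'll match pieces for Peyer's patches, since villi from patch-bearing pieces may respond more. This stimulus could act elsewhere, so I'll confirm villi microscopically and test treatment effects in both fractions.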